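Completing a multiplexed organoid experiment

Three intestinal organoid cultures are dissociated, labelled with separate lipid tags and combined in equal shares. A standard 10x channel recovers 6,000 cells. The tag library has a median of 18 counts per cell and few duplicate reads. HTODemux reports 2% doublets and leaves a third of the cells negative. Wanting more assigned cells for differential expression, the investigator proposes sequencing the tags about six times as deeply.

The value of additional tag reads depends on the starting depth. Where cells already have hundreds of counts, pushing into the thousands can lead HTODemux and GMM-Demux to classify real singlets as doublets. This library has only 18 counts per cell. Many cells probably lack enough counts to clear background, and the low duplication shows that unread molecules remain. A sixfold increase will bring it to about 100 at most, around the level at which most callers begin to perform well. The proposal is therefore sound.

The investigator should resequence the existing library, combine the reads from both runs, count unique tag molecules and repeat HTODemux on the same cell barcodes. Negatives should decline and singlets should increase.

The usual comparison with loading completes the analysis. Standard chips produce about 0.8% doublets per 1,000 recovered cells, or 4.8% here. Two-thirds of these join cells from different cultures, so about 3.2% should be visible. A small rise toward that value is expected as real second tags become detectable.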